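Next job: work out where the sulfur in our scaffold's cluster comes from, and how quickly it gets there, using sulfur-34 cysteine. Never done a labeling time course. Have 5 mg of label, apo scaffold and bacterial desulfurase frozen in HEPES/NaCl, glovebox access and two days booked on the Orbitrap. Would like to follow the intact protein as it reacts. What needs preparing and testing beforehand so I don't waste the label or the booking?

Rehearse the whole reaction with ordinary cysteine first, and above all check that it works in the spray solution. Use ammonium formate, because the usual ammonium acetate inhibits the desulfurase IscS and slows assembly on IscU. Formate also slows assembly somewhat, and other protein pairs may differ, so compare initial rates there and in HEPES/NaCl anaerobically by absorbance at 456 nm or CD.

Exchange both proteins twice into degassed 200 mM ammonium formate, pH 8, in the glovebox. Start with 10 µM zinc-depleted scaffold, 0.2 µM desulfurase, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT. More enzyme builds up sulfur adducts that obscure assembly. Beg an hour on the Orbitrap to check for adducts, bound zinc and existing persulfides, and test that your gastight syringe keeps the cluster intact.

Your label is about 40 µmol, and a 200 µL reaction uses only 10 nmol. Confirm its enrichment and that it isn't cystine, then freeze single-use anaerobic aliquots. Give the desulfurase a few turnovers with label before its final exchange, since leftover unlabeled persulfide would mimic a lag.

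Use day one for gentle source settings, unlabeled runs and controls lacking enzyme, iron or cysteine. On day two, run labeled triplicates, timed from cysteine addition. Each sulfur adds 2 Da, so a [2Fe-2S] cluster shifts by 4 Da; fit whole isotope envelopes against the unlabeled ones. Report the rates as specific to formate.

If ammonium formate proves too slow, react in HEPES and rapidly desalt timed aliquots anaerobically.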